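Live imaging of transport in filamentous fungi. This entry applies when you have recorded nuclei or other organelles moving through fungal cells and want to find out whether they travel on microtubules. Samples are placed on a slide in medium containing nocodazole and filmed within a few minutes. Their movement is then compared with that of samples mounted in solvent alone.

1. Prepare 33 mM nocodazole (10 mg/mL) in DMSO. This keeps solvent near 1% at the highest dose.

2. Mount your cell type, carrying fluorescent tubulin, in roughly twofold steps from 30 to 350 µM. Yeast doses near 50 µM can leave usable tracks. Podospora bundles survive 175 µM and need about 350 µM for immediate removal.

3. Choose the lowest dose that clears bundles before filming would begin. Results are mixed across labs, so verify this yourself.

4. Only then score movement against matched DMSO controls, because motion along surviving bundles would look microtubule-independent.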